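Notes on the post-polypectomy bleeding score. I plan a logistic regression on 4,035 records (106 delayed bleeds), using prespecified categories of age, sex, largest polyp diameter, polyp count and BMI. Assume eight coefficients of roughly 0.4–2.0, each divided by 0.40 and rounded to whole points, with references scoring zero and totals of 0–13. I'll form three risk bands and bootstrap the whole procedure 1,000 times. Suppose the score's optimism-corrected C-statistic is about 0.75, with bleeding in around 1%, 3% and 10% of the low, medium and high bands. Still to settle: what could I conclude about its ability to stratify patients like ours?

Let's start with what we lose by turning coefficients into points. Each point represents 0.40 in log odds, so rounding moves any coefficient by at most 0.20, and typically by about 0.1. A patient falls into at most five non-reference categories, and the errors will partly offset, giving a typical total error of roughly 0.2 to 0.25. A C-statistic of 0.75 implies a spread in log odds of roughly one unit. Rounding noise would need to approach that spread to spoil the ranking, whereas ours should cost around 0.01 or less. Besides, we are evaluating the rounded score itself, so that loss is already included.

Next we ask whether we have fitted chance patterns. We have 106 bleeds for eight coefficients, about 13 each, with prespecified categories. That suggests modest overfitting, and bootstrapping the whole procedure accounts for it in the corrected C-statistic. If the band rates are the raw observed ones, the extremes may move slightly inward in new patients, but nowhere near enough to erase a tenfold gradient.

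Now we put the bands beside our overall bleeding rate of 2.6%. The low band has less than half that risk, the middle is about average, and the high band has nearly four times that risk.

We can conclude that the score has moderate, internally validated discrimination and usefully stratifies patients like ours, into groups with about 1 bleed in 100, 1 in 33 and 1 in 10. The C-statistic is uncertain by roughly 0.05 either way, and rounding does not undermine it. Nine in ten high-band patients will still not bleed, and use in other settings would need external validation, but the local stratification claim stands.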